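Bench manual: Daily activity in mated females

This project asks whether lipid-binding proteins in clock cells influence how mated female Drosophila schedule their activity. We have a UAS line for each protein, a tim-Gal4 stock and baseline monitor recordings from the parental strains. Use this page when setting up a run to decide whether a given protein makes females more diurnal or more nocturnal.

Run two unrelated proteins under tim-Gal4 beside every candidate. In males, such proteins can move activity between day and night without disturbing period or rhythm strength. Whether females respond likewise is not established, so measure it.

1. Drive the candidate, lacZ and luciferase from lines matched for background, copy number and ideally vector and landing site, so that protein identity is the main difference.
2. Add the outcrossed driver and three outcrossed UAS lines. These supply baselines but, lacking a driven protein, cannot reveal the artifact alone.
3. Record about 32 females per genotype simultaneously to avoid batch differences, allowing five light-dark days and four or more dark days.
4. Score each female's mean day (D) and night (N) activity as (D − N)/(D + N), separately by lighting condition. Look at both components to see which moved.
5. Compare lacZ and luciferase with their parents to estimate any artifact in females.
6. Require the candidate to differ consistently from both proteins and its parents, beyond any UAS-only differences, using ANOVA and Tukey's test. A shift that unrelated proteins reproduce gives no evidence of specificity.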